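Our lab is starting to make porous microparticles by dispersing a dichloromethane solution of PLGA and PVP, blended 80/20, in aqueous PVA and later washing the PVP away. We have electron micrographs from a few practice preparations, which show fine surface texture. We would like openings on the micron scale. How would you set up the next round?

Pore size in these particles rises and then drops sharply as the oil-to-water ratio increases. It is submicron near 1% v/v, reaches microns at 2–2.5%, and is small or negligible from 3%. Fine texture can therefore mean too little oil or too much. Dosing below dichloromethane saturation, around 1–1.5%, falls short of the peak. Multiply your bath volume by 0.02 for a starting oil volume. Support for the exact boundaries is slim, so examine 1.5%, 2%, 2.5% and 3% preparations by SEM before adjusting anything else.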